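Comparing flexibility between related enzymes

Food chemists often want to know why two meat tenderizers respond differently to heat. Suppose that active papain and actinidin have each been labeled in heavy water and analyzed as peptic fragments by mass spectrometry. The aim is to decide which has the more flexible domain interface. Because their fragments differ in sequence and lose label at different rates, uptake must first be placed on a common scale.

Prepare each enzyme's fully deuterated control both with and without an active-site inhibitor, such as E-64, confirming inhibition before adding denaturant. A protease can digest itself even in 6 M guanidine, erasing fragments that contain its target residues and leaving gaps in the comparison. Normalize those fragments to the inhibited control. Because covalent inhibition can conceal the catalytic fragment, normalize that one to the uninhibited control, provided it survives. Support for this precaution is limited to one other enzyme, so check whether inhibition restores any missing fragments before comparing the interfaces.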